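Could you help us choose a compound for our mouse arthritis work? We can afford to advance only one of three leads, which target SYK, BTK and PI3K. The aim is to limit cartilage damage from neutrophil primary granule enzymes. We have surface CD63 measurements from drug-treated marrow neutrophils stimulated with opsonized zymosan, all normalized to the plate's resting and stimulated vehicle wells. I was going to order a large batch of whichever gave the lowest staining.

Hold the order until you have measured enzyme release. CD63 also reaches the surface on other vesicles, and a lead that abolishes myeloperoxidase (MPO) secretion could retain roughly half its staining. Since the gap varies with the pathway blocked, you could discard your strongest candidate. The evidence is sparse, so test your three directly.

1. Pilot the zymosan response to set replication, as MPO may rise just twofold.
2. Run each lead and vehicle with and without zymosan, matching cell numbers and timing. Kinase inhibition can depress resting CD63, which your normalization would score as efficacy.
3. Chill and spin. Assay supernatants by MPO ELISA, starting around 1:40, and stain intact cells for CD63, viability and a neutrophil marker. Reject toxic conditions, which leak MPO.
4. For each readout, compute percent inhibition as 100 × [1 − (lead with zymosan − lead alone) / (vehicle with zymosan − vehicle alone)].
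5. Check zymosan uptake, since blocking it could also reduce release.

Advance the best MPO inhibitor over at least three independent preparations, ideally confirmed with elastase. Let exposure and tolerability settle any tie.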